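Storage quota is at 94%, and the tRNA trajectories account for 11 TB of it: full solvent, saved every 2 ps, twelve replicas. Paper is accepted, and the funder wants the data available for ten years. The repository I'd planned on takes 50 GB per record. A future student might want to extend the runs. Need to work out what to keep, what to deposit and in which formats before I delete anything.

I'll deposit solute-only trajectories with everything needed to restart, and delete the bulk solvent last.

1. Secure the restart set for all twelve replicas first: full-system topologies, starting structures, final checkpoints, inputs, custom parameters, logs, scripts and software versions. Add portable coordinates with velocities and box, since checkpoints can be version dependent. Extending runs needs no old trajectory.
2. Make whole, centred trajectories of the tRNA and any Mg2+, in XTC with a matching PDB and topology. If that is about 3% of the atoms, 11 TB becomes roughly 330 GB at 2 ps, or 7 GB at 100 ps. I'll convert one replica, then choose the finest spacing that fits.
3. Keep solvated frames every 1 ns, about 22 GB, for later water and ion questions. Any residence-time analysis needs doing now.
4. Deposit these with the figure data, a README, a licence and checksums, using linked records if necessary. Confirm ten-year retention and that the funder accepts reduced data, then add the DOI at proof stage.
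5. Put the 2 ps solute trajectories in institutional cold storage, along with the originals if tape is cheap.
6. Download the deposit, verify checksums and frame counts, reproduce one figure and test a restart.

Once those checks pass and my coauthors agree, I can delete the originals from the cluster.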